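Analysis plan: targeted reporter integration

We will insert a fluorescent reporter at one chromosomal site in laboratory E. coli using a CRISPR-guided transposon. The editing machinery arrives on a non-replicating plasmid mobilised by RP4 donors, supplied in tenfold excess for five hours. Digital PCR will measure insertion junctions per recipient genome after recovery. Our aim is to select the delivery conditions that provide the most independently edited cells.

An edited fraction measured after recovery says nothing about how many recipients died. Our plasmid lacks entry exclusion, so repeated mating could kill much of the population while digital PCR still reports efficient integration.

We will therefore build a second vector carrying the RP4 exclusion gene trbK in the transposon cargo, with a promoter and ribosome-binding site active in E. coli. Its expression after transfer should limit further mating. Each vector will be tested in triplicate at 1:1 and 10:1, alongside donor-free controls, with recipient number and contact time held constant.

Before outgrowth, we will plate under donor counterselection to count total and edited recipients. The primary outcome will be edited cells per mating, with PCR confirming the insertion site. Survival will be the total recipient count divided by the donor-free count.

We will attribute losses to lethal zygosis if survival drops at 10:1 and recovers with trbK. Remaining losses will prompt shorter matings or fewer donors. Because integrated trbK persists, we will also check the fitness of the finished strain.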